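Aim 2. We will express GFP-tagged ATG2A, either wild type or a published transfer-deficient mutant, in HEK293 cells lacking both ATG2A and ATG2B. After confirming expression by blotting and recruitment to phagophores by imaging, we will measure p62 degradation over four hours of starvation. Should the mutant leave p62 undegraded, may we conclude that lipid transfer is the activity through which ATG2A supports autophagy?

Review. Many readers will ask about compensation by ATG2B, but these cells have none.

The weaker point is that the mutant is assumed to differ from wild type only in the advertised way. A protein's properties rest on common structure, so an edit aimed at one can take another with it, unnoticed. In the enzyme AMPK made in bacteria, replacing one cysteine also abolishes a self-phosphorylation that stabilises the drug-binding pocket, possibly because oxidation of that cysteine drives it. A working enzyme can then seem indifferent to drugs.

The unexamined property here is membrane tethering. If it is weakened, undegraded p62 would be attributed wholly to transfer, inflating that activity's importance.

Several published transfer-deficient ATG2A mutants are reported to tether poorly, although the evidence is slight and its relevance in cells unknown. Your blot and images cannot exclude this, because arrival at a phagophore doesn't show capture of another membrane. Unless tethering is documented for this mutant, compare it with purified wild type for recruitment of fluorescent liposomes to membrane-coated beads. Use a concentration series, since saturation can conceal a defect, and beads without protein. Keep the proposed conclusion if tethering is preserved. If it is impaired or untested, say that the residues are needed beyond targeting, with transfer and tethering unresolved.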